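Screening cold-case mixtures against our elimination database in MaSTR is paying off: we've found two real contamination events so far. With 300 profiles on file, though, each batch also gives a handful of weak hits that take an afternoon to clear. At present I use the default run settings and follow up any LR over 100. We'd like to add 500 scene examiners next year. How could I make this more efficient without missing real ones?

I would replace the single cutoff with tiered follow-up, because most of your weak hits are probably chance. For an unrelated non-contributor, the probability of a calibrated LR of at least x is at most 1/x. At a threshold of 100, that means up to three chance hits per mixture on average with 300 profiles, and eight with 800, though usually fewer.

Check which LR your version's elimination search returns, and base follow-up on the Overall LR. The Simple LR does not hold a person to one contributor position across loci, so it can give extra false hits, especially if the contributor number is set too high.

These are reasonable starting tiers to verify locally:

- Investigate every LR above 10,000, even without an obvious route, since transfer can be indirect.
- Between 1,000 and 10,000, check access records and per-locus fit briefly, escalating if contact is plausible or records are missing.
- Between 100 and 1,000, log the hit and pursue it only if that person attended the scene, handled the exhibit, shared the workspace or recurs across related samples.

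The biggest saving is likely to be a lookup table of employment dates, sites and case involvement, joined to your exported hits. Many new examiners will postdate the original investigations, but remember later reviews and repackaging. Keep searching everyone, and use the table to prioritise.

Before switching, test the tiers on your two real events and on known mixtures with weak, degraded donors. Also search 20 or so typical mixtures against at least 1,000 random profiles. The first test shows what you would miss, and the second predicts next year's workload. If true donors often fall below 1,000, keep the brief check down to 100 for similar mixtures. Some trace contamination will escape any threshold.

Keep your run settings if they are the validated ones, since longer chains will not remove chance matches. Save reruns for escalated hits, checking contributor number and conditioning on undisputed donors to sharpen discrimination. For an unresolved hit that matters to the case, reamplify or type additional loci if extract allows.

Finally, type the examiners with your full current kit and upgrade older elimination profiles, because those with fewer loci tend to give ambiguous hits.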